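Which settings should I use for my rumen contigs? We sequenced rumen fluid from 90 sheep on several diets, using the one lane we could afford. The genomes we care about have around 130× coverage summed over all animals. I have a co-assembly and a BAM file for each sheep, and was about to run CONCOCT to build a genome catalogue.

The choice of binner probably matters more than its settings. You have only about 1.4× per sheep, where chance and pseudocounts can skew the log profiles behind CONCOCT's Gaussian clusters.

I would try MetaGen, whose multinomial mixture makes use of many thin samples. Tabulate raw reads x_ij for each contig i over 1 kb and each sheep j, without merging the BAMs. Seed the clusters from the contigs with the most reads. Then iterate memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, weights π_k ∝ Σ_i q_ik and profiles a_kj ∝ Σ_i q_ik x_ij, normalizing as you go. Once they settle, give each contig its likeliest bin, and let BIC pick the bin count. Expect strains to separate only partly.

For a future CONCOCT project, put that lane into 10–20 sheep on contrasting diets, each with its own coverage.

People's experience here is mixed, so run both tools on a simulated community at your depth and compare adjusted Rand indices. Screen your actual bins with single-copy genes too.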